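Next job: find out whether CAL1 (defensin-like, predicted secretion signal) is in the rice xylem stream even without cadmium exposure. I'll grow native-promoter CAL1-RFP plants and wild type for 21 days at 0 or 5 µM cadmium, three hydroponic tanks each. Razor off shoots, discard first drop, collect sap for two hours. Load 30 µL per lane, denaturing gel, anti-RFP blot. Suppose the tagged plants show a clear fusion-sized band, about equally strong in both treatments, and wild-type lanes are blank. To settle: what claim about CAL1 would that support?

A fusion-sized band that is absent from wild type identifies intact CAL1-RFP, rather than free RFP or a cross-reacting rice protein. The native promoter also makes gross misexpression unlikely.

The main alternative to xylem transport is leakage from cells cut by the razor. As a rough estimate, a few square millimetres of tissue damaged to a depth of 0.1 mm holds a few tenths of a microlitre, much of which leaves with the discarded drop. The remainder is diluted into tens of microlitres of exudate. To explain a clear band, CAL1 would have to be abundant in those cells yet largely excluded from the sap. That is possible, but it fits poorly with a defensin-like protein carrying a secretion signal, whose expected destination is the extracellular space adjoining the vessels. Leakage is therefore probably a minor contribution, and reprobing for a cytosolic marker beside diluted tissue extract would put a limit on it.

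A second concern is that equal loading volumes compare concentrations. Cadmium can reduce exudation, so similar bands could accompany different amounts delivered per hour. Halving the flow would halve delivery, but would not affect the finding of protein in untreated sap. Recording the collected volumes covers this distinction.

The result would support the claim that CAL1, detected as a native-promoter RFP fusion, is present in rice xylem sap without added cadmium, and that its concentration there is not markedly changed by 21 days at 5 µM cadmium. Its entry into the sap therefore does not require cadmium exposure. Whether it binds or carries cadmium in the xylem remains a separate question.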